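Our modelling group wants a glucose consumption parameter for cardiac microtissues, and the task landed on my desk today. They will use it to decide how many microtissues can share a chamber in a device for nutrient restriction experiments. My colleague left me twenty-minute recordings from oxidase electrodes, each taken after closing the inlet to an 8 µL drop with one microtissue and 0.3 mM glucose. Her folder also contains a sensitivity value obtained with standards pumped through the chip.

I should rerun this for several hours with a peroxide control before giving anyone a parameter. The current comes from hydrogen peroxide released by the oxidase, and closing the inlet ends its washout. Applying the pumped sensitivity could count leftover peroxide as glucose, understate consumption, and lead us to overcrowd the chamber.

The deciding measurement is a hydrogel-coated electrode without enzyme beside each sensor, under the same drop conditions. I also want drops without microtissues, few drops connected in series, and calibrations bracketing the run to catch enzyme damage. Should the control current prove negligible and the blanks match their evaporation-adjusted concentration, I can keep the simple conversion.

A large control current means following two amounts, glucose g and peroxide p, with dg/dt = −kg and dp/dt = kE·g − kP·p. Here kE describes consumption by the enzyme, kP describes peroxide clearance, and k is kE plus the tissue constant kS. The existing twenty minutes are unlikely to separate the two resulting decays.

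First I'll measure kP by filling the chip with peroxide alone and closing the inlet. Next I'll track drop height to fit the shrinking volume, V(t) = V0 − Et. After subtracting background, I'll fit I·V/V0 to a·exp(−kP·t) + c·exp(−kt), letting the measured kP identify the peroxide term. Complex exponents from a free fit would suggest transport delays, leaving their real parts as rough rates only.

Then kS = k − kE, where kE is about S/(F·V0), using sensitivity S and Faraday's constant F, provided our coating is thin and captures half its peroxide. Concentration follows as C(t) = C0·exp(−kt)·V0/V(t), and each microtissue consumes kS·C(t)·V(t).

I'll send the modellers uptake against concentration, since kS alone depends on my drop size. It applies only in the low-glucose, first-order range. Support for this reconstruction is still thin, so the chamber loading stays provisional until I have assayed collected drops.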